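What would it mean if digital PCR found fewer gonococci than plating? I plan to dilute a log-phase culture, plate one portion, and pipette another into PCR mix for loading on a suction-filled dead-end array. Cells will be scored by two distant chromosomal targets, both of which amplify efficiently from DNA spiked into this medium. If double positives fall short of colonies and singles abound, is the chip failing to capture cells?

Many would blame one weak primer pair, but efficient amplification of both targets in your medium argues against that.

Notice that your two portions get different treatment before they are counted. When only one branch of a comparison passes through something destructive, losses in preparation look like poor detection.

The plated cells stay in medium, whereas the others sit in alkaline PCR reagents, which can lyse gonococci. Fragments of their chromosomes then enter different wells, giving fewer doubles and more singles. You could end up rejecting a perfectly good chip. Failure to capture cells wouldn't itself generate extra singles.

To distinguish these explanations, spin some culture at 1,000 × g for 15 minutes and run the supernatant equally diluted. Substantially more singles from the whole suspension would suggest lysis during handling.

Then change the order, because faster premixing still exposes unconfined cells. Partly fill the wells with cells in fresh medium, at about 0.1 per well, add mix concentrated enough to finish at 1x, and seal immediately with oil. If early lysis caused the shortfall, counts should move towards the plate values.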